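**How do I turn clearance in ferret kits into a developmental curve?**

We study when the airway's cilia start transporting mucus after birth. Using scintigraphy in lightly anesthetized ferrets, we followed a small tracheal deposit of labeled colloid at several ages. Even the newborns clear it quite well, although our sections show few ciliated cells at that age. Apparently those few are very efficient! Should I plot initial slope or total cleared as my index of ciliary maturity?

Use the initial slope, but collect it without breathing. Outgoing air can carry tracer along a sparsely ciliated trachea, making newborns look mature. You can't use their rate as a baseline to subtract, either, because airflow's extra contribution shrinks when cilia work.

At each age, euthanize kits by an approved anesthetic overdose that leaves the airway intact. Confirm death and deposit the tracer straight away, with the same delay each time. Keep them flat and at 37°C, since small bodies cool quickly. Begin imaging within about 30 seconds and continue for 15 minutes. Calculate 100 × (1 − remaining counts/initial counts), fit the early slope, and plot that against age. Your existing data still describe total clearance.

The ferret evidence is thin, and not every lab finds the same airflow effect, so compare live and euthanized animals yourself. Well-ciliated older ferrets should keep most of their rate. If they do, and newborn clearance vanishes despite proper warming, the newborns were relying on breathing.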